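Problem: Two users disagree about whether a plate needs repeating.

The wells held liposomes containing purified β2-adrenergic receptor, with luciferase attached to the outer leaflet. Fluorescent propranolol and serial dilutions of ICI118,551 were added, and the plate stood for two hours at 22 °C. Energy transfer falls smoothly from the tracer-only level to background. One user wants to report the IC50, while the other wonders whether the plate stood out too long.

Energy transfer of this kind tracks the amount of receptor in the membrane as well as the fraction carrying tracer. That matters in intact cells, where dilute ICI118,551 can boost the reading at room temperature even with endocytosis blocked, perhaps by drawing receptors outward. Those assays belong on ice. Liposomes made with purified protein, however, have neither internal receptor stores nor transport machinery, so the drug cannot recruit more receptor. No chilled repeat is needed. Fit the usual one-site model to the background-corrected data and report the IC50 at 22 °C.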